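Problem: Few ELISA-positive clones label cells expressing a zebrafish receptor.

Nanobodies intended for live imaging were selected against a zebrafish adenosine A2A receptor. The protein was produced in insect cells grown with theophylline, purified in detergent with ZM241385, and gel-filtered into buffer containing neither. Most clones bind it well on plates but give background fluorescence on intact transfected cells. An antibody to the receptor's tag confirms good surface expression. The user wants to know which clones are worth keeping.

Possible cause: Some clones may recognize the outer face only while a specific ligand is bound. This can happen even when the selection antigen was thought to be empty. In plain buffer, such clones look just like intracellular binders, and repeating the same stain will not separate them.

Remedy: Keep the whole collection until you have done the following.

1. Assign every clone wells containing vehicle, ZM241385, theophylline, an agonist such as NECA, and two more antagonists that vary in bulk and substituents. The essential pair is vehicle and authentic ZM241385. Even a near relative of the drug may fail to support binding.
2. Pretreat cells for 30 minutes at 4°C, starting from 10 µM ligand. Check that L/(L + Kd) will be about 0.99, where L is the concentration after twofold dilution. Use affinities for the fish receptor where available. Theophylline is weak and needs far more.
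3. Mix in one volume of 500 nM nanobody and incubate for 60 minutes.
4. Supplement every later solution, including washes, secondary reagent, and the final suspension, with saturating ligand. For tight binders, 5 µM is typical. Otherwise the signal may wash away.
5. Gate on the surface tag. Provisionally accept any signal five times that of receptor-negative cells in the same ligand.
6. Sort positives by whether ligand is irrelevant, inhibitory, or required. Mark the rest unassigned and try them on permeabilized cells.
7. Verify a ligand requirement with binding curves in its presence and absence.

Before imaging: A dependent clone reports drug-occupied receptor and may modulate it allosterically. Compare antagonist dose responses at fixed agonist with and without the clone, and check radioligand off-rates, which can slow even when signaling looks unchanged.

Limits: Experience with this effect is narrow and may not carry over to fish adenosine receptors. The paired wells will tell you. Without enrichment for extracellular binding, many clones may truly bind inside, and no ligand will make those stain intact cells.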